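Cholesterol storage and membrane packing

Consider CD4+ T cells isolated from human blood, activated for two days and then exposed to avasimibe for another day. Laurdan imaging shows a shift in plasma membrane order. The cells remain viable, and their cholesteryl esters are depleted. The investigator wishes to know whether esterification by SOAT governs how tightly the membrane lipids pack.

These observations cannot identify the enzyme, because avasimibe also reduces glucosylceramide synthase activity, with untested consequences for membrane order. Quantify plasma membrane hexosylceramide and ceramide. A hexosylceramide/ceramide ratio consistently below each donor's vehicle value suggests synthase suppression.

Then image cells given pactimibe, dosed for equal ester loss, beside cells given the selective synthase inhibitor eliglustat. A shift with pactimibe alone, without sphingolipid changes, supports SOAT. A shift with eliglustat alone supports the synthase, and shifts with both suggest shared control. Resemblance to the less selective inhibitor D-PDMP is insufficient evidence.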